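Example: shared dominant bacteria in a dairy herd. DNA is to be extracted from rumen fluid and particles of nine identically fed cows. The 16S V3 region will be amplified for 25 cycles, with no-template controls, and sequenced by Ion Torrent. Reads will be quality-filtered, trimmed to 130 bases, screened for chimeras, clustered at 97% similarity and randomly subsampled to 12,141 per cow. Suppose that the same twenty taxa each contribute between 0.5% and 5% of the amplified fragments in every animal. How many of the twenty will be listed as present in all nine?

Sequencing draws a sample from the pool of amplified fragments, and random subsampling simply makes that sample smaller. Each retained read has a chance of belonging to a given taxon roughly equal to that taxon's share of the pool. A taxon is listed as present in a cow if its cluster has reads in that cow's sample, and as shared if this holds for all nine.

Keeping only 12,141 reads from a community with billions of cells per millilitre might seem to risk missing some of its main members. Detection, however, depends on the expected number of reads for each taxon, regardless of how many cells go unsampled. A taxon at 5% should receive about 607 reads. One at 0.5% should receive about 61, with a standard deviation of roughly 8, so it will usually give between 45 and 76.

The chance that a taxon at 0.5% receives no reads is 0.995 raised to the power 12,141, or roughly 4 × 10⁻²⁷. Twenty taxa in nine cows provide 180 opportunities for a miss, which still leaves the chance of any miss below about 10⁻²⁴. Even if quality filtering happened to halve one taxon's share, about 30 reads would remain.

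Subsampling does lose rare organisms. A taxon at 0.01% expects only about 1.2 reads and would be missed in roughly 30% of samples, so it would seldom appear in all nine. The twenty considered here are at least fifty times as abundant. Their shares are also stated as fractions of the amplified fragments, so any extraction or primer bias is already included.

All twenty taxa will therefore be listed as present in all nine cows, each with tens to hundreds of reads per animal.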